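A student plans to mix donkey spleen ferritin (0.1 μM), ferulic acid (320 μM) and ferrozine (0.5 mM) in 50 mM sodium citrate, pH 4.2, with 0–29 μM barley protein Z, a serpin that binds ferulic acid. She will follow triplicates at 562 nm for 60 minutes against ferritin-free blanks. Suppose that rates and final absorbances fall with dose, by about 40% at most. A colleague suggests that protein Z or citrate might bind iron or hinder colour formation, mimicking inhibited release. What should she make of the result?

I'll take citrate first. It does bind iron, and at 50 mM it could affect both mobilisation and the speed of colour development. But it is the same in every sample, so it cannot by itself create a trend with protein Z dose. Ferrozine also works at pH 4.2 and strongly favours ferrous iron, whereas citrate prefers ferric.

Could protein Z hide the released iron? If the signal represents, say, 10 to 30 μM iron, it would have to withhold roughly 4 to 12 μM. There is enough protein for that, but it would need to outcompete 0.5 mM ferrozine in a large excess of citrate, at a pH where histidines are protonated and carboxylates partly so. I wouldn't expect that of a serpin. Binding a ferrozine molecule or two per protein would remove only about 6 to 12% of the reagent, leaving ample excess. The ferritin-free blanks, matched for dose, cover the protein's own absorbance or haze.

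I also wonder whether binding ferulic acid explains the size of the effect. One site per protein would remove at most 9% of the 320 μM, so a 40% fall would need several sites or another contribution, such as interaction with ferritin. That limits the explanation without undermining the measurement.

I would read the result as real, partial, dose-dependent inhibition of iron release by protein Z under these conditions, without attributing it solely to ferulic acid sequestration. Assay interference is unlikely, and recovering a ferrous iron spike with and without 29 μM protein Z would readily answer her colleague.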